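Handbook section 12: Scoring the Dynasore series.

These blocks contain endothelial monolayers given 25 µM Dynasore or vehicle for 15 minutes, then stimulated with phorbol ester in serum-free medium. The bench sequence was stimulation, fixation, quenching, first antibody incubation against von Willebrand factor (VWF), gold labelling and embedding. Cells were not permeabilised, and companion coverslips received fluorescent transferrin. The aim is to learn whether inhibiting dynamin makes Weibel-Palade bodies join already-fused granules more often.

1. Use the standard comparison of inhibitor with vehicle. Additional groups are needed when anti-VWF antibody is present during secretion, since it traps cargo and can interact with treatments that slow release. Here fixation precedes the first antibody incubation, so the label cannot have altered fusion.
2. Confirm that Dynasore blocked transferrin uptake on the companion coverslips. Otherwise, a negative result could simply reflect inactive drug.
3. Code the blocks before cutting serial sections. Coding limits scoring bias, and a single section can miss a junction.
4. Divide the number of gold-labelled granules clearly touching another granule by all gold-labelled granules scored. A fraction allows for differences in how many granules fused.
5. Record clathrin-coated buds attached to each fused granule, leaving out uncoated tubules. Extra buds can reflect slower scission, so do not call them increased endocytosis.
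6. Report Dynasore minus vehicle for each independent culture. An increase supports a role for retrieval in limiting cumulative fusion, although membrane contact remains an indirect measure.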